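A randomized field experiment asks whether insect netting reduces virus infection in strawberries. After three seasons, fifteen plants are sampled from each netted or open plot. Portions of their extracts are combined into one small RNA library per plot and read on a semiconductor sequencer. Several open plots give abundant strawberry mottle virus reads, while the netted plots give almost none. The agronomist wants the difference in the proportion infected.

Suppose n plants contribute equal amounts of small RNA. Let infected plant i have virus abundance vᵢ and yield sᵢ viral reads per million per unit of virus, reflecting its silencing activity. The expected plot signal is

R = (Σ vᵢsᵢ)/n = (k/n)y,

where k plants are infected and y is their mean yield.

One measurement thus contains two unknowns. Borrowing y from a strong plot would solve for k only if yields were alike, but they can differ by orders of magnitude. With D million reads, the expected viral count is Dyk/n. For small y, this is too few to assemble even when D is large and k = n. A blank netted plot therefore places no useful bound on k.

It follows that we need a measurement that does not require small RNA production. Test every plot's pool by RT-PCR, using matched primers, positive and negative controls, and sequenced products. A positive establishes only k ≥ 1, so test its fifteen extracts separately. Report k/15 with a binomial interval, and compare these proportions between treatments, keeping plots as the replicates.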